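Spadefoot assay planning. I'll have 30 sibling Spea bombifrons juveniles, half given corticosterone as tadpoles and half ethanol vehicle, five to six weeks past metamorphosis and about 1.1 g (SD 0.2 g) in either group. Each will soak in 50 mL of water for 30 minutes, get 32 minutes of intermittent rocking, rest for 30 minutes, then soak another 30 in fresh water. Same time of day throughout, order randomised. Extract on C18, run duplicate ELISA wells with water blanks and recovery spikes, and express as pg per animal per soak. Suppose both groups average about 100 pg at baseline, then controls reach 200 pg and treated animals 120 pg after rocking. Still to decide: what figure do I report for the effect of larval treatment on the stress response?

I should report that larval corticosterone reduced the stress-induced rise by 80 pg per animal per 30-minute soak. Controls rose by 100 pg and treated animals by 20 pg, so the response was 80% smaller. The corresponding changes from baseline are 2.0-fold and 1.2-fold.

Could body size explain this, given that larger animals may release more hormone? It would require the groups to differ in mass, and both average 1.1 g with the same spread. Their baselines also match, and each animal is compared with itself. The roughly 18% variation in mass may add scatter, but dividing both groups by 1.1 g would leave the proportional effect unchanged. The per-animal units can stand.

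I will calculate each animal's post-rocking value minus its baseline and compare those changes between the two groups of 15, averaging duplicate wells first. The 80 pg difference should carry a 95% confidence interval from those individual changes. The finding is a blunted corticosterone response to rocking in these siblings, with similar baseline release.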